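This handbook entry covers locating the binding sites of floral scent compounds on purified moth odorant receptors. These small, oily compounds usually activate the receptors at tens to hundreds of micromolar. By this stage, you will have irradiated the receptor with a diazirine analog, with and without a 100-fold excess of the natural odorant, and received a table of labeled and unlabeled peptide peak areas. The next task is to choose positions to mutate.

A quick list of protected peptides can omit real sites, because a weak odorant may fail to displace its analog.

1. Titrate the probe and plot labeled/(labeled + unlabeled) area. Favor early plateaus, since linear growth suggests weak or nonspecific binding.
2. Replicate competition at the lowest measurable probe concentration, where displacement is easiest.
3. Rank protected, early-labeling sites first. Leave unprotected ones unresolved, advancing saturable ones with structural or functional support.
4. Dock both compounds, because the pocket may lie one or two helical turns away.
5. Check that known sites survive, since evidence about missed sites is sparse.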